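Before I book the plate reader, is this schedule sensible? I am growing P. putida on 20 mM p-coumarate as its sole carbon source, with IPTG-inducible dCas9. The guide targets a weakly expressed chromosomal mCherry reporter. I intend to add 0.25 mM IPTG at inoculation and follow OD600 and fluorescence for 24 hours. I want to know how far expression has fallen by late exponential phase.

Yes, add the IPTG at inoculation. That schedule can backfire when the repressed gene is needed to use the only carbon source. Weakly repressed cells may then gain an advantage during lag, and waiting for early exponential growth can give a stronger slowdown. Your guide targets mCherry, which plays no part in using p-coumarate, so cells that escape repression gain no such advantage. Starting early simply gives you more doublings to dilute the stable fluorescent protein already present.

Wash an exponential preculture and dilute it into medium containing IPTG. Set up replicate wells of your strain with and without inducer, an induced non-targeting strain, a strain lacking the reporter, and medium blanks. Read both channels every 15 minutes at 30°C.

Subtract the blanks, divide fluorescence by OD, and subtract the corresponding value for the reporter-free strain. At a matched late exponential density, calculate fractional knockdown as 1 − (targeting signal / non-targeting signal). The uninduced wells will show how much repression comes from leaky dCas9 expression.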